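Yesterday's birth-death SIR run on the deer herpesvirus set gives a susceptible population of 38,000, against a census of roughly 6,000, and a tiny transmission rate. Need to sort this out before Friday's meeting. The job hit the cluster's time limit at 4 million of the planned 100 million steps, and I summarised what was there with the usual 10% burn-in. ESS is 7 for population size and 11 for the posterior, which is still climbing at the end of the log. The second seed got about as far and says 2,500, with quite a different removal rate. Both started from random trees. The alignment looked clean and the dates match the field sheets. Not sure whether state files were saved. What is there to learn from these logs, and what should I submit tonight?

These logs only tell me that neither chain has converged. With the posterior still climbing, it's all burn-in, so neither 38,000 nor 2,500 is an estimate. They do give me steps per hour, and 100 million will take 25 times as long.

I'll look for .state files beside the XML and use -resume if they exist. Otherwise, I'll restart from a dated maximum likelihood tree, with population size starting near 6,000. Adding a census-informed prior also means starting afresh.

Tonight I'll submit three or four seeds in separate directories on the longest queue, with BEAGLE, storeEvery set and chained resume jobs, testing one resume first.

I'll discard everything before each plateau and combine only agreeing chains, aiming for ESS above 200. Failing that, Friday gets a progress report and a projected finish date.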